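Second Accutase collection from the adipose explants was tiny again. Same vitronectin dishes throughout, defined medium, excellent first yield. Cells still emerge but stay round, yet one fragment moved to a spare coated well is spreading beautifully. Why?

The Accutase has most likely stripped or damaged the vitronectin during the first collection. Its proteases act on the coating as well as the cells, and defined medium generally lacks the attachment proteins that serum would put back. Cells still emerge, but have nothing to spread on. Your moved fragment is close to the ideal control, because it shows that the tissue and medium work when the surface is fresh.

I'd move the rest now and make that routine after each collection:

- Coat new dishes at about 0.5 to 1 µg/cm², or whatever gave your first yield, for an hour at room temperature, and don't let them dry.
- Rinse the fragments twice in medium and place them about 5 mm apart.
- Use just enough medium to keep them wet until they grip, then top up gently the next day. Fat floats, so a sterile coverslip helps with stubborn pieces.
- Rinse off and replate the round cells too, as many may still be viable.
- Collect when the outgrowth is about 70 to 80% confluent locally, usually after one to two weeks. Lift the fragments into their next dish first, then add Accutase to the old one, so the tissue never meets the enzyme.

The other possibility is Accutase left in the dish or tissue, since moving the fragment would also have diluted that. It loses activity at 37°C, so this fits a lasting problem less well. To check, seed some healthy cells onto a thoroughly rinsed used dish and a freshly coated one. If they spread only on the fresh one by next morning, it's the coating. If both work, wash more thoroughly after collections.

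If the fragments must stay put, try recoating around them or adding a few µg/mL of vitronectin to the medium, testing one dish first. Yields will eventually fall even on fresh coating, so freeze some early cells and start new tissue when transferred pieces stop producing.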